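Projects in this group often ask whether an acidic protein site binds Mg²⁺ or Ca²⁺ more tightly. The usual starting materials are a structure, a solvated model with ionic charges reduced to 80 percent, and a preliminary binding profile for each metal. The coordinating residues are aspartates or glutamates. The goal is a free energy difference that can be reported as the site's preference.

1. **Give each metal its own scaling factor.** Begin with 0.80 for Mg²⁺ and 0.85 for Ca²⁺. This choice matters most, because leaving calcium at 0.80 can weaken its binding enough to invent a magnesium preference of around 3 kJ/mol, even in converged runs. Scale the binding partner likewise and keep the system neutral.

2. **Simulate acetate before the protein.** It provides a simple carboxylate with known affinities. Use well-tempered metadynamics on the ion–carboxyl carbon distance and the water coordination number, since water leaves slowly. Set the switching radius to give bulk coordination of six for Mg²⁺ and seven for Ca²⁺.

3. **Convert to standard conditions.** Raw populations depend on box size, so use ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex). Here Pb and Pu are reweighted bound and unbound populations, and Vu is the accessible unbound volume. For charge z at low ionic strength I, take log₁₀γ ≈ −0.52z²√I.

4. **Vary the bound cutoff.** An ion–carbon limit of 0.4 nm omits solvent-shared pairs that experiments may include.

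5. **Adjust each factor against experiment.** Aim for −7.3 to −3.4 kJ/mol with Mg²⁺ and −6.8 to −2.5 with Ca²⁺. Confirm ion–oxygen distances near 0.21 and 0.23 nm, respectively, so that the geometry stays realistic.

6. **Run the protein and report acetate alongside it.** Only a preference clearly beyond acetate's can be assigned to the site. Treat margins of 1–2 kJ/mol as undecided.

7. **Repeat restrained runs in another conformation.** Slight widening can shift Mg²⁺ binding by several kJ/mol.

Support for 0.85 is thin and does not include measured protein affinities. Recalibrate for other ligands, water models or ion parameters, and never assume that the error adds across carboxylates.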